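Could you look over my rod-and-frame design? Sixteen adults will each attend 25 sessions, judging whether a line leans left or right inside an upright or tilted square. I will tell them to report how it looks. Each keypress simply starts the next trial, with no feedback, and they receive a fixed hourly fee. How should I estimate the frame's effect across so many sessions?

Use the standard analysis. Long testing becomes a concern when rewards disagree with perception, which makes simulated learners with a criterion for each context shift those criteria and hide their illusion. Your volunteers get no feedback and earn the same whatever they answer, so no reward pulls their reports toward physical vertical.

Interleave the frames and fit a psychometric curve for each person and frame. Find the angle at which both answers are equally likely, subtract the upright-frame value, and report that difference with its confidence interval.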